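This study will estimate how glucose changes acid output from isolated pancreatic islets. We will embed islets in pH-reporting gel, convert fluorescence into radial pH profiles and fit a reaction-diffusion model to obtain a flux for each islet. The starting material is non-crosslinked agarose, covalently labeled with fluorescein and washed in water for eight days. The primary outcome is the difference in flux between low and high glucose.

Flux estimates will require a stationary indicator, and water washing can leave much of it unbound for weeks, distorting the fitted profiles. Before embedding, we will dissolve the agarose fully in DMSO, precipitate it with acetone, soak it overnight in fresh acetone, dry it and recast it. Because clean washes cannot exclude retained dye, we will photobleach several spots per batch, following one for 1–2 hours. Only batches whose plateau recovery, calculated as intensity regained divided by intensity bleached, is indistinguishable from zero will supply data. Others will be purified again.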